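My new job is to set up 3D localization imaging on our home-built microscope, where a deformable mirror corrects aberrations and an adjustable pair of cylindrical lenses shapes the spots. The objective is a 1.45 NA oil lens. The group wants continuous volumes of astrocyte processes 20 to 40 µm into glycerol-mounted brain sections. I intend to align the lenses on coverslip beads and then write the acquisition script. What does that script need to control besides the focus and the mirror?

It needs to control the lenses too. At such depths in glycerol-mounted brain, an oil objective with fixed astigmatism loses z encoding despite adaptive correction. Spots become rounder and planes won't stitch. Recalibrating would remove bias without recovering sensitivity.

Why should that happen when the indices nearly match? Higher-order spherical aberration left after correction is the likely cause, although scattering, background or other residual aberrations could contribute. My decision doesn't depend on settling this, because I need to restore the slope of width difference against z in any case.

Increasing astigmatism with depth works in fixed rat cortex with a 1.49 NA oil objective. Our optics differ, so a sensible check is to step tissue-embedded beads through known z positions near the coverslip and at 40 µm, with correction on and the lenses fixed. A clearly flatter deep slope, allowing for focal shift, means lost encoding.

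I will simulate our point spread function at each depth and choose the amplitude that holds the calibration curve constant. The script will keep the mirror correction and strengthen the astigmatism accordingly.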